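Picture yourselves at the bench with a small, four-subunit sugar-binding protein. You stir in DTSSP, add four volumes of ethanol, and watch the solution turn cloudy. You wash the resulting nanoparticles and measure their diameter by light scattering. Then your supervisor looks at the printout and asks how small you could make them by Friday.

Many of you would double the crosslinker, hoping to freeze the particles young. You may well get bigger ones. While ethanol is pushing proteins together, more DTSSP can mean more growth, probably because clusters that would have parted stay joined.

So change the order. Let the particles form with no DTSSP at all. Spin them down, sonicate them into an aqueous buffer free of amines, and crosslink them there. Keep a batch made the old way for comparison, because the mechanism is unproven and the trend rests on a single protein.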